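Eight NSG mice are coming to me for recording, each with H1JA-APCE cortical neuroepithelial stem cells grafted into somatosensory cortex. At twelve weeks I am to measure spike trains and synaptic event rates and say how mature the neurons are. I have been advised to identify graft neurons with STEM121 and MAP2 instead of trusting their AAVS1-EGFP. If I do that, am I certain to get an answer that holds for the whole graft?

No. The stain will find graft neurons regardless of their EGFP, but it cannot make my recordings representative. It needs fixed tissue, and at the rig I will still be choosing green cells.

In these grafts, some human neurons are dim or negative despite the knock-in, and fluorescence-guided patching misses them. The support is histology that was looked over but not tallied, so I have no percentage to plan around. If the reporter is silenced during differentiation, I could miss mature neurons and underrate the graft. If expression is mosaic from the start or fades regardless of maturity, green cells could be a fair sample. That is unsettled, and my steps are the same either way.

First, I will put Alexa Fluor 594 in the pipette and fill every recorded cell. After fixing the slices, I will confirm human origin with STEM121, detected in a channel separate from both the fill and EGFP.

Second, I will cut 18 µm sections of fixed graft tissue and block them with 10% goat serum, 0.5% BSA and 0.3% Triton. STEM121 and MAP2 primaries go on overnight at 4 °C, followed by secondaries for 1 hour at room temperature. Neither secondary can be green.

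Third, I will mark double-positive neurons with the green channel switched off, and only then score their native EGFP. I expect some to have little or none. Their share of all marked neurons estimates how much of the population my patching leaves out. MAP2 tells me that they are neurons, but says nothing about whether they fire or receive input.

The wording of the result matters most, because confirming that every filled cell is human leaves the selection unchanged. For these eight mice, I will head the results "Firing and synaptic input of EGFP-positive graft neurons" and put the missed fraction directly beneath.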